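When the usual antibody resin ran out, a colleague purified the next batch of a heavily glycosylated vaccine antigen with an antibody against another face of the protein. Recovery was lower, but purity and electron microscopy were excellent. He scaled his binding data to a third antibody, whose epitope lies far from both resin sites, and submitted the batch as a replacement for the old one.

Before approving this batch, run a single harvest in parallel over both resins and a less selective reference, with the same size exclusion afterward. Compare all major epitope clusters by surface plasmon resonance at equal antigen capture.

The submission assumes that a resin matters only where its antibody binds. In fact, it enriches a subset of molecules whose glycans may differ throughout, even when all look properly folded. The reduced recovery suggests such selection. The third antibody's binding may therefore have changed, and scaling to it could distort every other result. Remove that scaling.

Examine dissociation separately from binding level, and titrate Fabs to obtain stoichiometry: (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). Follow up differences with site-specific glycan analysis, then adopt whichever resin retains the required epitopes.

With HIV-1 Env, for example, apex selection can reduce CD4-site and V3-glycan binding. Evidence for that pattern is narrow, so he must establish his own antigen's behavior.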